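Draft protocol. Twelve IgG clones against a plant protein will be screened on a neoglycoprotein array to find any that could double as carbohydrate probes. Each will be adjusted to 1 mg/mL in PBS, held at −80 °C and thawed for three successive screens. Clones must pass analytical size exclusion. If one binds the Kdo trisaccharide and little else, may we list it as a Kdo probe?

Comments. This screen rewards any unexpected binding, from reagents that are stressed between tests. Stress can itself generate binding, probably by aggregation or partial unfolding, so the screen may select the most damaged clone.

The Kdo trisaccharide happens to be a spot that freeze-damaged IgG binds. Antibody frozen in PBS alone can look selective for it and still pass size exclusion, so the listing would be unsafe. Please revise as follows.

1. Measure concentrations and profile an unfrozen portion of each clone.
2. Add trehalose to 0.2 M, or bovine serum albumin (BSA) to 1%, before freezing.
3. Freeze 20 µL aliquots quickly and use each once.
4. Assess quality on the array, watching Kdo and dinitrophenylated BSA.
5. Set aside clones that bind only such spots, and retest any important one after fresh expression.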